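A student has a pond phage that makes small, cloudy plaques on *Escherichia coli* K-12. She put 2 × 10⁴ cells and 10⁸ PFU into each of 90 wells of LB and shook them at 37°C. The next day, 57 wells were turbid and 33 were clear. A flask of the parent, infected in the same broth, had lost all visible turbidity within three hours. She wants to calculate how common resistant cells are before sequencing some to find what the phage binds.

Counting one mutant per turbid well would underestimate the frequency, because some received several. Turbidity can also come from sensitive cells displaying too little receptor in a given medium, but reports on that are mixed, so check the parent. Hers clears, so she keeps LB throughout.

With mutant frequency f and N cells per well, mutants are Poisson distributed with mean fN. A well stays clear only if it receives none, so 33/90 = exp(−fN). Hence f = −ln(33/90)/20,000, or about 5 × 10⁻⁵. She can now purify, retest and sequence survivors.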